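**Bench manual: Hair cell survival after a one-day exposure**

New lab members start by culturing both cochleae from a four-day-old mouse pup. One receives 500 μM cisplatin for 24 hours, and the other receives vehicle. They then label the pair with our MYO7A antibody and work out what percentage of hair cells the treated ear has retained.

1. Counterstain with phalloidin and Hoechst. This exposure can leave intact hair cells almost without MYO7A signal, likely by blocking protein production, so the antibody alone greatly exaggerates killing.
2. Mark a cell as retained if its bundle or cuticular plate tops an unfragmented nucleus, even when MYO7A looks blank. Divide treated by vehicle counts over matching lengths.
3. Allow another pair 24 drug-free hours. Near-normal staining with unchanged structural counts confirms temporary fading. It implies neither regrowth nor long-term survival.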